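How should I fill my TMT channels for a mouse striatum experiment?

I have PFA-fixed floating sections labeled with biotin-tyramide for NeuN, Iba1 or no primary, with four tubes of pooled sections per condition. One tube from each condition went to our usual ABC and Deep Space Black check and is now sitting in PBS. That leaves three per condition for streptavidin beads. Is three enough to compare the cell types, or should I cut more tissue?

You still have four per condition. It seems as though avidin should block the biotin and the black deposit should trap protein, but after harsh lysis such sections generally behave like unstained ones. The likely reason is that hot detergent denatures avidin while the covalent biotin stays put. Going down to three would raise your standard errors by about 15%.

Take all twelve tubes through separately. Sonicate in 4% SDS, 1% deoxycholate and 50 mM TEAB, and give them a full hour at 99 °C. Don't soften that step, since gentler lysis hasn't been validated. Spin, match protein inputs, reduce and alkylate, then dilute to 2% SDS, bind to streptavidin, wash and digest on the beads. Randomize the channels and note which tubes were stained.

Afterward, look for each stained tube beside its own condition in PCA and a clustered heatmap. Look at raw channel totals too, because normalization can hide poor recovery. Only a consistent shift beyond ordinary replicate scatter calls for a staining covariate or exclusion. The supporting evidence is modest, so small effects on individual proteins remain possible.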